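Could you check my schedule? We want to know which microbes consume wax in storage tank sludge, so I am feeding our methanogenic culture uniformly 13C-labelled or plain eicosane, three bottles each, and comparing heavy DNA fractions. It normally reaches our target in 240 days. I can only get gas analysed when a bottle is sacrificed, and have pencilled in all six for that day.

Stagger them instead. Take plain bottles on days 216, 240 and 276, and labelled ones on days 252, 336 and 408. Fully labelled hexadecane can be degraded many weeks late, far beyond what ordinary isotope effects predict, so day 240 risks weak labelling and mismatched growth stages. Whether eicosane does this is uncertain, hence the early labelled bottle.

At each sacrifice, subtract substrate-free methane and divide by 15.25 times the moles of eicosane supplied. Compare gradients from bottles with similar conversions, regardless of date. Those readings will also reveal any lag.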